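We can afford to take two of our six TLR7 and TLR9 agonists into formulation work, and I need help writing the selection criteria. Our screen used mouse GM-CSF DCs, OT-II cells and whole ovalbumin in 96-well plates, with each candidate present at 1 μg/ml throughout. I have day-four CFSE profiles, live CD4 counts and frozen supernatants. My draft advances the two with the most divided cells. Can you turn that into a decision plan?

A shortlist drawn from those counts could discard good stimulants whose effects are masked. Your agonists induce nitric oxide and prostaglandin E2 in these cultures, and together these can nearly abolish the response to protein.

1. Test the stored supernatants for nitrite by Griess assay and PGE2 by ELISA.
2. Rescreen candidates and controls with solvent, 40 μM L-NMMA, 10 μM indomethacin, and the combination, all added at the start. The combination is essential, as NO synthase blockade alone recovers very little.
3. Express proliferation as a ratio to ovalbumin alone within each arm, and record CD4 death.
4. Run an inhibitor-free series with 0.1 μM cognate peptide to separate candidates that all extinguish the protein response.
5. Score stimulation under double blockade and suppression without blockade separately. Never advance a compound on rescue alone, because one with lower NO, lower PGE2 and milder suppression may outperform it in vivo.
6. Since that predictor has little evidence behind it, compare finalists in immunised mice around day eleven before committing the formulation budget. Keep the inhibitors as culture tools only.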